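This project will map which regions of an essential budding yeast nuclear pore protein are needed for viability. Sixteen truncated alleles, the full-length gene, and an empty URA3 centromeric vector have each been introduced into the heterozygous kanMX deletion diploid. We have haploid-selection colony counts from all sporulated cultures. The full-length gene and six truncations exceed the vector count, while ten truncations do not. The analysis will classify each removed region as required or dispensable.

A map drawn from these counts could label dispensable regions as required, because weakly rescuing alleles may blend into background despite a successful full-length control. Plating can miss on the order of a third of functional constructs, intact yeast genes included. That figure is provisional, inconsistent across laboratories, and may not transfer to truncations, so we will report both assays and measure their disagreement.

The six positives will be accepted after plasmid dependence is confirmed. All ten other alleles, and both controls, will undergo tetrad dissection with a week of nonselective growth. Sampling will begin at twenty tetrads and extend until approximately fifteen wild-type spores carry plasmid.

The endpoint is recurrent recovery of G418-resistant, uracil-independent spores unable to grow on 5-FOA. Tiny colonies and three-survivor tetrads will count. Alleles whose rescued colonies are consistently smaller than full-length ones will be classed as partial.

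An allele will be classed as noncomplementing only if adequate sampling finds no rescue while the full-length gene succeeds. Full-length failure or viable empty-vector deletion spores will leave calls unresolved. Negatives may still reflect poor expression or mislocalization.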